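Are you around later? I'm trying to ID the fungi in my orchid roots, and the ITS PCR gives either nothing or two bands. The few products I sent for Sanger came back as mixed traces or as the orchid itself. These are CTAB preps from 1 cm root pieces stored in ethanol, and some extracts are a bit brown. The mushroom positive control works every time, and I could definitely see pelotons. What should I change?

Message whenever you like, but I'd start by extracting from isolated pelotons and switching to orchid mycorrhizal primers. Whole root pieces give you mostly plant DNA plus several fungi, which explains the double bands and mixed traces. The blanks are probably inhibition from those brown phenolics, or primer mismatch.

- Try ITS1-OF with ITS4-OF, and ITS1 with ITS4-Tul in a separate reaction. ITS1 with ITS4 readily amplifies plants, while ITS1F often misses Tulasnella, a very common orchid partner. Keep ITS1F with ITS4 for ascomycetes.
- Dilute your existing extracts 1:10 and 1:100, and add BSA at about 0.4 µg/µL final. Start with 35 cycles and an annealing gradient of 52 to 60 °C.
- For new preps, remove the root's outer layer, tease colonised cortex into sterile water, and pipette 20 to 50 pelotons through three clean drops. Fresh roots are easiest. If your ethanol material won't release them, use thin slices of well-colonised cortex. Choose pale, distinct coils, as brown clumps are already being digested.
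- Add 1 to 2% PVP to the CTAB, and put any extract that stays brown through a cleanup column.

Before re-extracting everything, run the primers and dilutions on four awkward samples. Also spike your mushroom DNA with a little of each neat extract, using your current primers. If that reaction fails, you have inhibition. If it works, suspect primer mismatch or too little fungal DNA. Include an extraction blank and a water control.

Where two bands persist, separate them on a 2% gel and sequence each, since size alone won't tell you which is fungal. A trace that starts clean and turns mixed often reflects length variants within one fungus, so read it from the other end. If it is mixed throughout, clone the product and sequence about eight colonies, or use amplicon sequencing for many roots, checking that those primers cover Tulasnella. With fresh roots, culturing single pelotons is another good fallback, although some partners won't grow.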